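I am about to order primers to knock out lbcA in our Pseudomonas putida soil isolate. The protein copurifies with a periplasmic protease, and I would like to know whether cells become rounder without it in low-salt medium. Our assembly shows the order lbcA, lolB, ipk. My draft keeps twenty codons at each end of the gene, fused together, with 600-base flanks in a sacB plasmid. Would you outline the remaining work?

An in-frame fusion like yours is standard, but it does not guarantee expression of the essential lolB and ipk genes. Forty retained codons may preserve neither an internal promoter nor transcript stability, leaving you with only wild-type survivors. I would borrow the design suited to this locus in P. aeruginosa.

1. Between your flanks, insert the aacC1 gentamicin cassette, transcribed toward lolB, with its promoter included and no terminator after it.
2. Leave the lolB start codon and ribosome-binding site untouched, along with any overlap.
3. Counterselect on sucrose with gentamicin, then verify that the plasmid and all intact lbcA copies are absent.
4. Keep the cassette permanently, as it may be driving the downstream genes.
5. Compare lolB and ipk transcripts with wild type, and require lbcA alone in trans to reverse any rounding.

The precedent is limited to one strain, and both promoter rescue and its relevance to your isolate are inferences. If this also fails, supply lolB and ipk elsewhere before judging lbcA essential.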